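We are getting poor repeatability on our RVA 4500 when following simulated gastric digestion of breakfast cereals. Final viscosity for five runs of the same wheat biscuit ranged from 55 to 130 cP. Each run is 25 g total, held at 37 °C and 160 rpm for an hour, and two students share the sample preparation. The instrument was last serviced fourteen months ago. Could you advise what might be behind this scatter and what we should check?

Sample preparation is the likeliest cause, particularly differences in crushing and soaking time. Crush several biscuits into one batch, sieve to a fixed size, weigh to 0.01 g and fix the delay between wetting and starting. Use prewarmed fluid and fresh pepsin, and check pH after adding the cereal.

Have each student run five replicates from that batch. A gap between students points to technique. If both still scatter, look for lumps or sediment, add ten seconds at 960 rpm initially and average the final two minutes. Your readings are also low for an RVA, so try more solids, aiming for a few hundred cP.

The service interval alone wouldn't worry me. Zero with the paddle fitted and repeat a low viscosity standard oil three times. Book a service if that scatters too.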